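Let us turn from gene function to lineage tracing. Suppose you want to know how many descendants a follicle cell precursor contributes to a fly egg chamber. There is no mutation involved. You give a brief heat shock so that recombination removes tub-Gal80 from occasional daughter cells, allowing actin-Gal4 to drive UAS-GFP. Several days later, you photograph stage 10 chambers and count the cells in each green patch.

Those patches may include unrelated cells. Starting at stage 6, GFP can appear without recombination, probably because Gal4 overpowers Gal80. So count earlier chambers or, for final clone sizes, use a Gal4-independent label, such as loss of ubiquitin-driven GFP.

Rough dissection can erase that label from healthy-looking cells, so use needles gently, fix before pipetting, and look for twin spots. Check both labels in identically handled flies lacking FLP. The stage boundary comes from one laboratory's observation, and you should not assume it holds for other drivers or tissues.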